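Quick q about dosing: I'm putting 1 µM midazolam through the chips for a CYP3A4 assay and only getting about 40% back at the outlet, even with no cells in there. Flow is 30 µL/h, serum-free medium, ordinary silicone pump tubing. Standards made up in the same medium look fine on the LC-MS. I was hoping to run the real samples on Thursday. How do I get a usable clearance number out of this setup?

The silicone tubing, plus the chip if it's PDMS, is almost certainly absorbing your midazolam.

1. Switch to a glass syringe and PEEK or FEP tubing, then check recovery with and without a chip.
2. Precondition cell-free chips with 1 µM overnight and confirm that outlet concentration plateaus. Run cultures and blanks on identical dosing schedules.
3. Collect inlet and both outlets, measuring midazolam and 1'-hydroxymidazolam, including its glucuronide.
4. Estimate clearance as flow × ln(blank outlet concentration / cell outlet concentration), assuming one perfused path and stable losses.

If recovery is still low or drifting on Thursday, report apparent formation clearance, dividing metabolite output per hour by the measured drug concentration. Check metabolite recovery through a blank, and include a 1 µM ketoconazole control to confirm CYP3A dependence.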